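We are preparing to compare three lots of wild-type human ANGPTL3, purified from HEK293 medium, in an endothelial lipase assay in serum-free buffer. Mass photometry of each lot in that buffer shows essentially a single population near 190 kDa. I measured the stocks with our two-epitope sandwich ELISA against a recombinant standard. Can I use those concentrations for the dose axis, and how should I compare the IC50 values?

Yes, use your ELISA concentrations. A two-epitope sandwich overstates inhibitory ANGPTL3 when the sample holds much monomer, as human serum appears to, because it counts monomers along with the active trimers. Your lots are purified, and their mass near 190 kDa shows that they are essentially all trimer. Total and trimeric protein are therefore the same quantity here, and you can run an ordinary potency comparison.

1. Measure each stock at several dilutions within the ELISA's working range, using the same plate and standard. Multiply by the dilution factors and average the values that agree. Take care here, because any error in stock concentration passes directly into the IC50.
2. Convert to trimer molarity by dividing ng/mL by 190. A stock at 19,000 ng/mL is 100 nM. State that the axis refers to trimers, since counting individual chains would triple every number.
3. Choose an enzyme amount and reading period that keep product formation linear with time.
4. Prepare about ten threefold dilutions of each lot, spanning both plateaus. Keep the amount of storage buffer equal across wells, and use the same preincubation time and temperature throughout.
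5. Put all three lots on each plate in replicate, with enzyme-only controls and blanks without enzyme.
6. Calculate percentage activity as 100 times the blank-subtracted sample rate divided by the blank-subtracted control rate. Fit a four-parameter logistic curve against log concentration.
7. Repeat on at least three days with fresh dilutions. Compare log IC50 values within each day, then report each lot's ratio to a reference lot with a confidence interval. Check that slopes and plateaus are similar before summarising a difference with one ratio.

The resulting values describe purified trimer under your assay conditions. They are suitable for comparing these lots, although they would not convert a total serum concentration into a level of inhibition.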